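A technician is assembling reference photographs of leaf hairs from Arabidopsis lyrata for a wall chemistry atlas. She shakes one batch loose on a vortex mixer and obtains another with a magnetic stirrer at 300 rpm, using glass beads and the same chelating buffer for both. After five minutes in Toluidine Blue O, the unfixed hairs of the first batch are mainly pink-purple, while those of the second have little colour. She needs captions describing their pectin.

**Should she caption the second batch as pectin-poor?**

No. In Arabidopsis thaliana, stirred trichomes take up this dye slowly but become pink-purple within about an hour. Vortexing probably speeds entry by injuring cells, although this is unproven. Early paleness therefore does not show that pectin is absent or that the chelator removed it.

**What should she do before writing the captions?**

She should mix 20 µL of rinsed, stirred hairs with 20 µL of 0.02% aqueous dye and keep the closed tube in darkness at room temperature for 60 minutes. Because that timing comes from qualitative work on another species, she should also inspect aliquots at 5, 30 and 120 minutes and use a time when the stained fraction has stopped increasing. Samples meant for comparison should share one release procedure.

**Could she save time by photographing only coloured hairs or broken ends?**

That would probably select damaged cells and misrepresent the batch. She should assess whole hairs, count pale ones in the total, and stain longer if many remain faint.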